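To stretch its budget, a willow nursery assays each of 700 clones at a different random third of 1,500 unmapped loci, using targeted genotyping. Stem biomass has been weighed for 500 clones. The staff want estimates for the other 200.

Genomic similarity is proportional to Σxᵢₘxⱼₘ, summing clones i and j's centered genotypes over loci m. Inserting means zeroes each term unless both clones were assayed, erasing eight-ninths here. Multivariate imputation can restore a trace of signal to each lost term, and the sum may collect those traces. Thus sparser designs can yield larger prediction gains even as median per-locus recovery R² approaches zero.

That argument is only suggestive, so measure the endpoint. Impute all clones by random forest regression without biomass data, cross-validate GBLUP against mean filling on shared, repeated splits, and adopt the better biomass predictor regardless of genotype recovery.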